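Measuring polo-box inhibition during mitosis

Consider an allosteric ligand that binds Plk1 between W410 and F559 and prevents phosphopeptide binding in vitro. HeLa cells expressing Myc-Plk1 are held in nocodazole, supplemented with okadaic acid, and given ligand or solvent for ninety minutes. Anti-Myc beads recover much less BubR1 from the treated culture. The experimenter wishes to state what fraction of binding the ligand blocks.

That fraction cannot safely be read from BubR1. Inhibiting Plk1 probably weakens feedback to Cdk1, eroding the docking sites that Cdk1 phosphorylates. Neither additive guarantees protection, and roughly a third to over half of recovery may be lost this way. If indirect effects halve recovery, a true 50% block appears as 75%.

Measure instead the shifted, phosphorylated form of PBIP1/CENP-U, whose docking site Plk1 creates. Do so with both wild-type bait and F559D, first verified in vitro to bind phosphopeptide and resist the ligand. For each bait, calculate:

R = background-subtracted phospho-PBIP1 / precipitated bait

F = R(ligand) / R(solvent)

Apparent inhibition is 1 − F. Resistant-bait F should remain close to 1, and a decline exposes indirect or off-target effects. Because resistant bait can sustain priming itself, also measure shifted and unshifted PBIP1 in wild-type inputs. Shorten treatment or reduce the dose if the shifted form diminishes.

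This approach rests on little evidence, and experience elsewhere is mixed. Comparing BubR1 with PBIP1 on resistant bait will show whether it holds in your system.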